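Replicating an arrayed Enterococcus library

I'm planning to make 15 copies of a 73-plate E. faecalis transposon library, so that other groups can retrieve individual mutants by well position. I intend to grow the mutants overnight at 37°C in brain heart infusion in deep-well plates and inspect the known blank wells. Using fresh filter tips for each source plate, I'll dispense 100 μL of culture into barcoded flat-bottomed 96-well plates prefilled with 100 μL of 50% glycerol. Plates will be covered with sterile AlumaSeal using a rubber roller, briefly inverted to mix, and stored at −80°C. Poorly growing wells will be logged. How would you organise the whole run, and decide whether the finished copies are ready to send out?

Following one mutant through, I need 1.5 mL for fifteen copies, so I would grow about 1.8 mL in wells with adequate headroom. Cells settle overnight, so I would resuspend gently before dispensing. They then enter 25% final glycerol, which E. faecalis tolerates well.

Could inversion carry them next door? Liquid would have to cross a rolled adhesive bond, which is unlikely during a brief inversion if the rims are dry. Droplets left on the foil are more plausible and could transfer during peeling, but a short spin before freezing returns them. I would try one plate with dye in alternating wells to confirm both sealing and mixing.

I would go ahead, handling the 1,095 plates in batches of perhaps eight sources, finishing each source's fifteen copies together, scanning barcodes, checking A1 orientation and freezing promptly under foil rated for −80°C. Because the initial blank inspection precedes dispensing, I would also subculture one frozen copy of every source plate and check scattered mutants by insertion-specific PCR. I would release the sets when blanks stay sterile, expected wells regrow, identities match and seals are intact, remaking failures and shipping on dry ice with the poor-growth log.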